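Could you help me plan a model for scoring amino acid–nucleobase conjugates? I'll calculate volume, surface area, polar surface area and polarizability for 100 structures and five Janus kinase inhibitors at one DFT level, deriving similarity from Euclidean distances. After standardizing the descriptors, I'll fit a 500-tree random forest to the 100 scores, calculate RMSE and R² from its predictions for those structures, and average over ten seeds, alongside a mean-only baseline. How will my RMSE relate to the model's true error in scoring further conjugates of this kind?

I notice that the forest will be scored on the same 100 structures it was fitted to, so I need to estimate how much each prediction borrows from its own answer. A bootstrap sample contains a given molecule about 63% of the time. Roughly 315 of the 500 trees will therefore have seen it, and fully grown trees will return its score almost exactly. Only the other 185 or so make a real prediction. The averaged residual is then about 0.37 times the error of those trees alone. Larger leaves soften this, but the optimism remains.

Could the task be so easy that this hardly matters? The score is a smooth, noiseless function of four descriptors, and volume, surface area and polarizability are strongly correlated, so the forest may generalize well. Still, 100 points across roughly two effective dimensions give only about ten per axis, and trees interpolate in steps and cannot extrapolate. Real errors will remain, and the same shrinkage applies to them. For illustration, a true RMSE of 0.40 score standard deviations would appear as about 0.15, turning an R² of 0.84 into about 0.98.

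Ten seeds only average out the forest's own randomness, which is already small with 500 trees, and every seed reuses the same molecules. The mean-only baseline barely benefits from seeing the data, so the forest's advantage over it will be inflated too.

I expect your RMSE to understate the true error on further conjugates, roughly by a factor of two to three with deep trees. I would report out-of-bag error or repeated five- or tenfold cross-validation, evaluating the baseline on the same folds and holding out whole amino acid or nucleobase families if new ones are intended. Since any new conjugate needs its DFT descriptors anyway, you could also calculate its distance score exactly, with no model error.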